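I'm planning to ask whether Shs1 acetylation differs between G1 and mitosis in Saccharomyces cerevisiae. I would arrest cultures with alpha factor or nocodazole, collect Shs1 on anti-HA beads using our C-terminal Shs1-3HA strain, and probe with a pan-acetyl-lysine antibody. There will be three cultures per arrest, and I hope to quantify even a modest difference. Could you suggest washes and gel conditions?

The triple-HA on Shs1 matters more than any wash condition. Small as it is, it leaves Shs1 with far less acetyl-lysine signal than the untagged protein, so a modest cell-cycle difference could disappear into background. Switching to Shs1-GFP would weaken the signal too. The HA form also migrates with Cdc3, leaving you no separate stained band to quantify.

Start instead from a Cdc11-GFP strain with an unaltered SHS1 gene. Arrest the cultures as planned, lyse them in the cold, and bind the septin complexes to anti-GFP beads. Wash three times, each with 1 mL of ice-cold buffer containing 0.5% NP-40 and 300 mM sodium acetate. Carry a Cdc11-GFP strain lacking SHS1 through the same purification to establish which band is yours.

Split each eluate between two 7.5% gels, with both arrests represented on each. Probe one for acetyl-lysine after transfer, and silver-stain the second. Compare G1 with mitosis using the blot signal per amount of native Shs1 recovered with Cdc11.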